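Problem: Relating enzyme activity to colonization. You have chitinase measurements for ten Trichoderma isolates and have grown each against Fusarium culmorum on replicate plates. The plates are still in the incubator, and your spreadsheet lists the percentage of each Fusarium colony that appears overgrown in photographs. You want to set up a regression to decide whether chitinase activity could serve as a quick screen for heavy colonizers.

Equally covered colonies can hold very different amounts of Trichoderma, which may grow densely or creep underneath along the agar. A regression on coverage could therefore hide a real relationship.

Replace that variable first. Harvest each entire Fusarium colony, including its overgrowth and bottom layer, then weigh and homogenize it. Extract a weighed portion and run absolute qPCR against known standards, using Trichoderma-specific primers whose target has equal copy number across isolates. Scale to copies per colony for dilution and the fractions extracted and assayed. Regress each isolate's mean log10 total on its chitinase activity.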